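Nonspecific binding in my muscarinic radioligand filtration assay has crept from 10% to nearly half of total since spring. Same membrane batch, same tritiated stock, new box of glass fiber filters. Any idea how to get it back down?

I'd suspect the filters first, especially if the rise began with the new box. Check that the grade matches the old one, then soak them in fresh 0.3% polyethyleneimine for 30 to 60 minutes, which reduces sticking of cationic ligands such as NMS. Wash rapidly three or four times with ice-cold buffer, and check that the vacuum is still strong.

A steady creep, though, points more toward radiolysis of the tritiated stock. The fix there is fresh or repurified ligand. The third possibility is that the membranes are losing receptor, so look at your raw counts since spring. Rising nonspecific counts implicate filters or ligand, while steady nonspecific counts with falling totals implicate membranes or ligand.

One run should narrow it down. Compare untreated and soaked filters, plus old or borrowed ones, with and without membranes, each with and without 1 µM atropine. High counts without membranes on only the new filters identify the box. If background stays high on every filter, check the ligand by radio-TLC or HPLC and replace it if purity is below about 90 to 95%. If fresh ligand doesn't restore specific binding, make new membranes.

Meanwhile, keep the ligand near its Kd for competition assays, since nonspecific binding keeps rising after the receptors saturate. If the stock has degraded, recheck recent Kd and Bmax values.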